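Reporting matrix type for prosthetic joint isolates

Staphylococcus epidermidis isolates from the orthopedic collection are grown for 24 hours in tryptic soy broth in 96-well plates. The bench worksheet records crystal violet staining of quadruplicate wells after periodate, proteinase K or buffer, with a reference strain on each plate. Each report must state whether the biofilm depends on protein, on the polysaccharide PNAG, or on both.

1. Add dispersin B to separate washed wells (20 µg/ml, 30 minutes, 30°C), with buffer controls. It cleaves PNAG, whereas periodate may leave PNAG-dependent biofilm attached despite clearing the reference.
2. Score blank-corrected removal as 100 × (1 − treated/control). Clear loss beyond replicate variation shows PNAG dependence.
3. Report "mixed" when proteinase K also works, because one biofilm can require both components. Never exclude PNAG on periodate and protease results alone.
4. Check locally for isolates that resist periodate but detach with dispersin B, since some laboratories find them and others do not.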